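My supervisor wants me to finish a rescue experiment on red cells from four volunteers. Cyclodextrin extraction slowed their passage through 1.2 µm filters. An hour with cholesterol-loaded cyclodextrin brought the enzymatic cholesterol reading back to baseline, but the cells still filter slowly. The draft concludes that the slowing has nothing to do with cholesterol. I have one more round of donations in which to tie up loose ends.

A lipid extract reports how much cholesterol cells hold and loses all trace of where it sat. Add-back can refill the membrane while its rim domains remain missing, so our conclusion is premature.

I will prepare untreated, extracted and refilled cells from each fresh donation and repeat the assay. Live aliquots get the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C) and a gentle wash. After four minutes attaching to poly-L-lysine and four spreading in new medium, they go straight onto the confocal.

What matters most is tallying edge and central patches separately on each face. I will call the rescue complete only if content, patch numbers and the share at the edge all fall within limits set beforehand from untreated replicates.

If the edge stays bare, I will write that we restored amount without restoring organization, after checking haemolysis, volume and shape. That would leave cholesterol's role open. It would not prove that these domains govern filtration, a link for which evidence is still slight.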